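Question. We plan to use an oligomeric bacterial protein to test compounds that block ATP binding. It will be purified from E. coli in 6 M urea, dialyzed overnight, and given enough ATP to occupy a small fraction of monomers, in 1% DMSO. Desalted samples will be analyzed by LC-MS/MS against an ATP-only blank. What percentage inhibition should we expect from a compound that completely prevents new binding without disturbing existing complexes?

Model answer. The calculation treats the entire blank-corrected signal as the result of one process. If something absent from the blank also contributes, that process is overestimated, and stopping it leaves a remainder. Iron assays of citrate-etched nanoparticles illustrate the difficulty: they count dissolved iron along with the particles, implying more magnetic material than exists.

Here, newly bound ATP corresponds to the particles, and any ATP already on the protein to the dissolved iron. The compound eliminates only the former. Apparent inhibition may therefore fall short of 100%, and a perfect blocker could be dismissed as partial. The shortfall cannot be predicted, but grows as new binding becomes smaller relative to the background.

Denaturing purification does not ensure that this background is zero. Protein can emerge from 6 M urea and extensive dialysis with traces of ATP and ADP, probably host-derived. For each preparation, incubate and desalt protein without ATP, then extract it in 80% methanol with labeled internal standards. Subtract buffer alone and divide by recovered monomer. Deduct this baseline from both the compound-treated and the uninhibited occupancies before calculating percentage inhibition.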